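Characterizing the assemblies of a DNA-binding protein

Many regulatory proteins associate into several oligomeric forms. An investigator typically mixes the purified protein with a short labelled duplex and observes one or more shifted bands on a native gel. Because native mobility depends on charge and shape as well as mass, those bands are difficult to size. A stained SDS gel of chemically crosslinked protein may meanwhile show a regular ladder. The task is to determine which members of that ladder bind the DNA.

Both size and DNA content can be read from one SDS gel. Glutaraldehyde has little reactivity towards duplex DNA, which suggests that detergent should strip the probe away. In fact, mildly fixed p53 retains a short duplex during cold electrophoresis. Imaging that duplex is essential, because a protein ladder can form whether or not DNA is bound.

1. Put different infrared dyes on specific and nonspecific duplexes of about 20 bp, allowing competition within a lane.
2. Titrate fresh glutaraldehyde between 0.01% and 0.5%. Select a low level that captures the native oligomer, as excess distorts migration. Use 0.025% for p53.
3. Combine up to 2.5 µg protein and up to 250 ng DNA in 50 µl. Prepare protein-only and binding-defective mutant controls. Incubate for 15 minutes at 25°C, then fix for 20 minutes.
4. Add SDS sample buffer. Omit heating unless retention after heating has been verified.
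5. Separate on a 4–12% MOPS SDS gel at 150 V and 4°C for about 3.5 hours, until the 50 kDa marker has travelled three-quarters of the way. Free probe may run off.
6. Image both dyes, stain for protein and align the images.

For p53, dye appears at the tetramer, near 260 kDa, and at further intervals of 200–250 kDa. A duplex contributes only about 12 kDa, so band position is a poor guide to occupancy. Estimate relative loading from dye divided by stain. The mutant should form oligomers that lack dye. Since nonspecific DNA also marks the single tetramer, judge specificity from competition and the higher bands.

Retention is established for human and mouse p53. For other proteins, first compare fixed, unfixed and probe-only lanes. Neither the fraction retained nor whether the DNA is attached or trapped is known, so intensities cannot supply affinities. Claims about stoichiometry or geometry need support from native gels and, where necessary, electron microscopy.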